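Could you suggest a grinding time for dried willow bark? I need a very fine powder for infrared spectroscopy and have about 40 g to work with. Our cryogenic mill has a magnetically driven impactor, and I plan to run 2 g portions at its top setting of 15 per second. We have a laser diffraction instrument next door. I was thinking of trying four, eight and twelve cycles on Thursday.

Spend Thursday on rate first. These mills can grind best well below top speed, possibly because a rapidly reversing field cuts the impactor's stroke short, although that explanation is untested. Your time series could level off at roughly double the achievable diameter and look like the bark's natural limit.

Run separate 2 g portions at 8, 10, 12 and 15 per second, giving each four 3-minute cycles. Compare surface-weighted mean diameters, then repeat the winner and its neighbors, since bark may have its own optimum. Do your time series at the confirmed rate.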